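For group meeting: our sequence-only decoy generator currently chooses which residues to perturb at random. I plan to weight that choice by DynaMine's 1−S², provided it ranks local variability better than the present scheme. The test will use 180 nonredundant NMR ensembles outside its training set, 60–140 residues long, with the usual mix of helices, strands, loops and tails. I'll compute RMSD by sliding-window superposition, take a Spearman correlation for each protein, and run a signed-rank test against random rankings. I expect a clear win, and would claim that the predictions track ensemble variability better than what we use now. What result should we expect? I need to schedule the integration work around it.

Your baseline has an expected Spearman correlation of zero, so DynaMine only needs to rank residues in the right direction for most proteins. It tends to assign lower order to tails and loop sequences, and those regions usually vary most in NMR ensembles. With your mix of structures, that should give a consistent positive signal.

Could the measurement erase it? A mobile tail can drag a global superposition and make a rigid core look variable, but your sliding windows largely remove that effect. A flexible residue will still raise the RMSD of its immediate neighbours, which blurs the profile. DynaMine also uses a sequence window, however, so both profiles are smooth and should agree on broad features. That smoothness makes adjacent residues statistically dependent, but you are testing one correlation per nonredundant protein, so it doesn't inflate your sample size.

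Ensemble spread also reflects sparse restraints and refinement choices as well as motion. That would matter if you claimed to predict true dynamics, but you claim only to track ensemble variability. Similarly, tails may supply a good share of the correlation, yet your current scheme knows nothing about tails, so identifying them is a legitimate improvement. Excluding the training proteins deals with the obvious route for leakage.

That leaves power. Individual correlations will be noisy for chains of 60 to 140 residues, and some will be negative, but 180 proteins are ample to detect even a modest shift.

I would confidently expect a clear win, with a moderate positive median correlation and a very small signed-rank p value. Run the test as planned and schedule the integration on the assumption that it passes.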